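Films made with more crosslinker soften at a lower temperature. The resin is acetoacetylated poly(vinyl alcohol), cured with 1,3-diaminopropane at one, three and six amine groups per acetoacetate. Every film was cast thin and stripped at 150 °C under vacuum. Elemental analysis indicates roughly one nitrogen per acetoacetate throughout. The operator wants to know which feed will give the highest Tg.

The likely cause is ring closure by the excess diamine. At high feed, many molecules attach through only one nitrogen. The other can attack the same enamine, forming a six-membered aminal that occupies an acetoacetate without crosslinking. It apparently survives stripping, even in thin films, and its nitrogen still counts in elemental analysis. Tg therefore passes through a maximum near stoichiometry.

To correct this, recast at 1.0–1.2 amine groups per acetoacetate, which is 0.5–0.6 mol of diamine per mole of acetoacetate. Sample closely between ratios of 1 and 2.5 to locate your maximum. If processing requires excess amine, switch to a long ether diamine, which should give a plateau, although possibly at a lower Tg.

The explanation rests on indirect evidence from one polymer, so check it on yours. Compare infrared spectra before and after stripping. An ester band returning at 1739 cm⁻¹ with a band near 1238 cm⁻¹ suggests aminal, whereas unreacted acetoacetate should also show its ketone at 1714 cm⁻¹. Residual acetate groups can overlap the first two bands. Use swelling or rubbery modulus to establish whether crosslinks were lost.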